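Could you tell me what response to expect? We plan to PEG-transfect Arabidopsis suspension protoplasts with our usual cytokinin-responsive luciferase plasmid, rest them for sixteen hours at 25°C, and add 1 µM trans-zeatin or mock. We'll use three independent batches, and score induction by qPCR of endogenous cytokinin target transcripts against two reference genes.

Your plan includes a long wait with a construct that is nominally off, and such constructs often leak enough product to crowd a later measurement. This plasmid does express without hormone. If you were measuring light, an overnight rest could hide most of the induction, probably behind accumulated luciferase, and I'd suggest luciferin at six hours and hormone at seven.

For that masking to occur, however, the accumulated product has to contribute to the readout. You are counting transcripts from the cells' own genes, and luciferase protein adds nothing to those. These protoplasts remain responsive after sixteen hours, much as they are after six.

Keep your overnight rest, treat in the morning and extract RNA as usual. A good target can rise about five- to sixfold over mock, although the exact figure will depend on the gene and your culture.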